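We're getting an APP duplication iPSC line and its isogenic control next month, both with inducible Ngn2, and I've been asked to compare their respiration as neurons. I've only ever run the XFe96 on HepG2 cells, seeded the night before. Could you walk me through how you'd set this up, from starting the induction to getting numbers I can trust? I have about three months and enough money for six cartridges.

I'd replate the neurons into XF plates early and assay around day 21, using two cartridges for optimisation, three for independent inductions and one as a spare. Spend the first three weeks expanding, banking and checking karyotype and mycoplasma, then run the pilots and stagger the main inductions weekly.

Induce with 2 µg/mL doxycycline. On day 3, dissociate with Accutase and seed onto PEI and laminin in Neurobasal with B27, BDNF, NT-3 and doxycycline, adding ROCK inhibitor overnight. On day 5, withdraw doxycycline and switch both lines to B27 minus antioxidants as your primary condition, since antioxidants may hide a loss of spare capacity. This is uncertain even in presenilin mutants, so check it in your APP line by keeping half the wells in complete B27. Change half the medium every three days. Put both lines on every plate, with 15 interspersed wells per line per medium, and keep the perimeter filled but cell-free to limit evaporation.

Pilot 20,000, 40,000 and 60,000 cells per well against 0.5, 1 and 2 µM FCCP in both lines. Choose an even monolayer and the lowest dose giving maximal respiration. If controls deteriorate without antioxidants, switch both lines later. Assay in XF DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, using 1.5 µM oligomycin and 0.5 µM each of rotenone and antimycin A.

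Neurons lift far more easily than HepG2, so wash by partial exchanges and photograph wells before and after. If they peel by day 21, assay at day 14, though a deficit may not show that early.

Normalise to Hoechst counts, or protein if they clump, and check MAP2 in sister wells. Compare spare capacity and basal, ATP-linked and maximal respiration within each medium, counting each induction as one paired replicate.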